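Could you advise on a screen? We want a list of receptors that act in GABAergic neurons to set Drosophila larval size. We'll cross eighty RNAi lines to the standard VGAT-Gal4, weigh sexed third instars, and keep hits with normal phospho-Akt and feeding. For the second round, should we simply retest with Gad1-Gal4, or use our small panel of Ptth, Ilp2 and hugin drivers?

Your entire list will inherit its cell type from one promoter. Promoters are often active beyond the cells they were named for, and whatever happens in those extra cells gets misfiled. In retinal organoids lacking RB1, dividing cone precursors carry a ganglion cell marker, creating the impression that ganglion cells proliferate. Your screen would actively select such mistakes, since any labelled cell that controls size can produce a hit.

Use the panel, chiefly for Ilp2-Gal4. Larval VGAT-Gal4 labels the growth-regulating insulin-producing cells (IPCs). Gad1-Gal4 spares them, but the two patterns differ and are only partly GABA-positive, so a receptor could score twice through different neurons. Your phospho-Akt filter won't settle this, as IPCs can apparently change size with insulin signalling intact.

Then retest hits with VGAT-Gal4 plus Ilp2-LexA and LexAop-Gal80, confirming that a reporter disappears from IPCs. Full rescue assigns the hit to IPCs. Effects that persist remain candidates for an intersectional test of the GABA-positive cells.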